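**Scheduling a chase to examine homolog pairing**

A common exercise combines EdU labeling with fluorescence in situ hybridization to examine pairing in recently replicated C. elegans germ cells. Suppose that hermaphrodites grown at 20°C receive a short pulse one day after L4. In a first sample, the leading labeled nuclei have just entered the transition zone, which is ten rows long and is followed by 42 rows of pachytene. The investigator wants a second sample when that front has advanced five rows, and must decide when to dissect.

Distance along the gonad is customarily converted to time at one row per hour. Before using that figure, locate the path. Nuclei slow to about 0.8 rows per hour once they are within 20 rows of the end of pachytene, and to under 0.6 within the last 12. For paths through those regions, the customary figure gives a wait about a third too short, and each segment must be divided by its own rate.

Here the front starts and finishes inside the transition zone. It never meets the later slowdown, so the customary conversion applies. Proceed as follows.

1. Take the time of the first dissection as zero. Record the position of the labeled front in several gonads, using the appearance of crescent-shaped nuclei to mark the start of the transition zone.
2. Divide the distance by the rate. Five rows at one row per hour gives five hours. No allowance for label uptake is needed, because the front has already been located at time zero.
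3. Keep the remaining animals well fed on unlabeled bacteria at 20°C, since a change in conditions can alter germline progression.
4. Dissect and fix at five hours. Detect the EdU, hybridize the probe, and counterstain the DNA.
5. Count rows from the start of the transition zone to the front in each gonad. It should lie near the middle of the zone. Expect some scatter, because the pulse marks cells throughout S phase and rows are not perfectly regular.
6. Score paired and unpaired signals in the leading labeled nuclei, and report their observed positions along with the chase time.

The conversion is approximate, but over so short an early path its error amounts to about a row, comparable to the uncertainty in locating the front. A five-hour chase needs no further correction.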